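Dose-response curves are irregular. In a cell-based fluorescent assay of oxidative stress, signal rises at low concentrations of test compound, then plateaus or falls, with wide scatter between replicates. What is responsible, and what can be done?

The likeliest cause is toxicity at the higher doses. Assuming a DCF-type probe, damaged cells leak dye and detach during washes, which both lowers the signal and scatters the replicates. I would check these in order:

1. Look for cell loss under the microscope and with a viability stain. If it tracks the fall, shorten exposure to 30 to 60 minutes, wash gently and normalize to cell count.
2. Inspect the top doses for precipitate, which makes dosing erratic. Stay below that concentration and keep DMSO constant, ideally at 0.1 to 0.5%.
3. Test for optical interference in cell-free wells. Compound alone reveals autofluorescence, and compound with oxidized probe reveals quenching. Wash it out before reading, or use a different color, such as CellROX Deep Red.
4. Read every five minutes to check for probe exhaustion. If high doses rise fastest and then flatten, use initial slopes.

All four checks fit on one plate, with 100 µM tert-butyl hydroperoxide as a positive control. Use fresh probe in serum-free, phenol red-free medium, protect it from light and avoid the edge wells. Scatter in the vehicle wells too points to uneven seeding or loading.

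If the curve stays irregular, use flow cytometry gated on live cells. A bell shape that survives these checks may be real, so don't force a sigmoid through it.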